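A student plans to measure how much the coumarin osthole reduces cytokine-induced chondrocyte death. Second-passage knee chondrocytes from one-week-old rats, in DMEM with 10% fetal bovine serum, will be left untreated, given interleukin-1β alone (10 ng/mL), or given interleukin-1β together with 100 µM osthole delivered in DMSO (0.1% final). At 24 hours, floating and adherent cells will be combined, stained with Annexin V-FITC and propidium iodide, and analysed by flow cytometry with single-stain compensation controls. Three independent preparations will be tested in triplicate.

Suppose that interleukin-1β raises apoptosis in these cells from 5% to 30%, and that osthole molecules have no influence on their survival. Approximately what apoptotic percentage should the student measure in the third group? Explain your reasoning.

The third group receives the same interleukin-1β stimulus as the second, which produces 30% apoptosis. Since osthole is assumed to have no influence on survival, the two groups could differ systematically only if something else in the treatment changed cell death or its measurement.

The other addition is DMSO, which the second group lacks. DMSO can scavenge radicals, dampen inflammatory signalling and damage cells, so it could in principle push the result either way. However, substantial effects on survival generally require concentrations approaching 1% or more. Here it is present at 0.1%, roughly 14 mM, for only 24 hours in medium containing 10% serum. This is a routine solvent exposure that cultured chondrocytes tolerate well. To move the result from 30% to 20%, it would have to prevent two-fifths of the cytokine-induced death, which is implausible at this dose. Matching DMSO across groups is ordinary good practice, but it would not change the prediction.

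The measurement also treats the groups alike. Combining floating and adherent cells retains the dying cells that have detached, and the single-stain controls correct for spillover between FITC and propidium iodide. With the same gates and the same definition of apoptosis, usually early plus late Annexin V-positive cells, equal amounts of death will give equal readings. The three preparations may differ by a few percentage points, but there should be no consistent gap between the second and third groups.

The student should therefore measure **about 30% apoptosis**, essentially the same as with interleukin-1β alone and about 25 percentage points above the untreated cells.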